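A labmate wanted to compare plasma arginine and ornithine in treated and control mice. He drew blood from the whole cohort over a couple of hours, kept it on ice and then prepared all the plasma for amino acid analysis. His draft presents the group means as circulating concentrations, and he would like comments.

These means need validation against promptly separated plasma. In mouse blood iced for about two hours, arginine can drop from around 100 µM to below 20 µM while ornithine climbs past 150 µM, even after a clean draw. Continuing arginase activity is the probable reason. The evidence is preliminary, so he should check his individual samples for that pattern, although its absence would not prove preservation. For dependable numbers, he should bleed again beside a centrifuge, spin each sample right away, and quick-freeze the plasma before storing it at −80°C.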